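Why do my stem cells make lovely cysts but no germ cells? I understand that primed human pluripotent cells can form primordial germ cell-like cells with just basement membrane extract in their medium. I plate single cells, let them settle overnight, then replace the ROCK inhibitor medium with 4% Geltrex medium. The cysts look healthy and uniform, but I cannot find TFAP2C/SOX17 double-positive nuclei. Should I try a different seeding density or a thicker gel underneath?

Neither will fix it. The overnight wait is the likely cause, because the time at which cells meet the matrix overlay steers what they become. After a day's delay you get columnar epiblast-like cysts or squamous amnion. After only about two hours you get untidy, mixed cysts, where amnion-like cells push adjacent cells towards the germline.

Treat adding matrix and removing inhibitor as separate events. If you plate at 13:00, come back at 15:00 and gently change to mTeSR with 4% Geltrex, mixed cold, plus 10 µM Y-27632. At 13:00 the next day, replace it with Geltrex medium lacking Y-27632, and refresh that daily. A 1% Geltrex coat and 30,000 cells/cm² are sufficient.

By day 3, roughly two thirds of colonies should look irregular, although only a few percent of all cells will be germ cell-like. Add NANOG to your two markers to confirm them.

Two hours is a working value rather than an established best. You can check it by counting marker-positive cells after 2-, 12- and 24-hour delays.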